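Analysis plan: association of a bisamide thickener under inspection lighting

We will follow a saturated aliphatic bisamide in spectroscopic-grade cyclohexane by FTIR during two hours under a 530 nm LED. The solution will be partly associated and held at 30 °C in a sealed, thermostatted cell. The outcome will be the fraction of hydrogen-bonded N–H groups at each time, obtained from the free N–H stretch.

Free N–H loss gives only a ceiling on bonding when illumination also oxidises the amide, as near-ultraviolet light does with triarylamine trisamides in chloroform. Here, neither the saturated bisamide nor cyclohexane absorbs at 530 nm. No photo-oxidation will occur, and the standard analysis applies.

We will subtract a solvent spectrum taken at 30 °C and integrate the free N–H band between fixed limits to obtain A. The reference A₀ will come from a solution dilute enough to be fully dissociated, scaled to the working concentration and path length. Association at each time will be α = 1 − A/A₀.

As routine quality control, we will confirm that any fall in the free band is mirrored by growth of the bonded N–H and carbonyl bands. Uncertainty will combine the scatter among three separately prepared solutions with the error in A₀. With temperature fixed and no light absorbed, we expect the lamp to have no effect.

We will report α before and during illumination as a direct estimate of the hydrogen-bonded fraction.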